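Dear colleague,

Read a yeast rescue screen hastily and you'll conclude that extra normal protein cures the defect. But a cloned fragment can end inside a gene, giving its protein a foreign tail that somehow produces the rescue. A detection tag on that end can do likewise, seeming to confirm what the untagged gene cannot do.

Consider also the motors that organise fission yeast's chromosome-separating spindle. With fluorescent tags attached, cells can grow and make spores normally, yet build abnormal spindles in the first meiotic division. Possibly that division is less forgiving of a slightly weakened motor.

The mechanisms may differ, but each time an extension passes the obvious checks while shaping the very result being sought. Keep that in mind for your project.

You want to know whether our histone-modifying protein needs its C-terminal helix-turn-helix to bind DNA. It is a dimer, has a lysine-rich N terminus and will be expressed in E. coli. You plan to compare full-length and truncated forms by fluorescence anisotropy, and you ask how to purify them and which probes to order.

Purification invites an extension of your own, and the N terminus is the tempting place because both forms share it. Those lysines may touch DNA, though. Like the growing yeast, your full-length fusion could look healthy, having its main domain to rely on. The truncation could falter, probably through obstruction of that secondary contact. Like the screener, you would attribute a construct's behaviour to the natural protein, and declare the domain required.

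Giving both forms the same tag therefore doesn't make the comparison fair. Use a cleavable one, and clear away tag, protease and uncleaved protein. If cleavage fails, make both forms with the tag at each end in turn.

DNA adds a complication that the yeast cases lack: a short probe can conceal a real contribution, so length as well as tagging can reverse your answer. Order labelled 20, 40 and 60 bp duplexes of matched GC content, use them at about 1 nM in one buffer, and reserve "required" for binding that is lost in every arrangement.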